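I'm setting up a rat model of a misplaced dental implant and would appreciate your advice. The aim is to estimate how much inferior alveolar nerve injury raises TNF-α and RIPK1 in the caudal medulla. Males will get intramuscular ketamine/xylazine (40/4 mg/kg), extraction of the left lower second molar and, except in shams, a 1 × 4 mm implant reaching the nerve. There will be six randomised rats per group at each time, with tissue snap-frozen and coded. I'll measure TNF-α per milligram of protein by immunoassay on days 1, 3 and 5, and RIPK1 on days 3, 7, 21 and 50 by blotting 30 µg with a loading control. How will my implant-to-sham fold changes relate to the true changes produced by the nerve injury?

If I imagine these fold changes proving wrong despite clean controls, I first suspect anaesthesia and extraction, which could raise medullary inflammatory proteins. But time-matched shams undergo both, so that response won't be credited to the implant. It could make the early ratios somewhat smaller than ratios against untouched rats, but the extracted sham is the appropriate baseline for what nerve injury adds.

Working further back, I reach something the shams can't reveal, which is the effect of drilling and leaving an implant in bone. To mislead me substantially, that would have to provoke a medullary response comparable to injuring the nerve trunk. Both groups already have a bony wound, and an uninfected implant is usually well tolerated, so I expect a modest contribution. A short implant that spares the nerve would measure it if needed.

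The other step invisible to coding and loading controls is dissection. The response should concentrate in the left trigeminal subnucleus caudalis, so surrounding tissue dilutes it. As a rough example, a threefold rise in tissue supplying a fifth of the baseline signal becomes 1.4-fold overall. That would mislead me if I claimed a value for the subnucleus, but it remains the correct average for the caudal medulla sampled, which is the stated aim.

I therefore expect the implant-to-sham ratios to be reasonable estimates of the injury's added effect on TNF-α and RIPK1 abundance at each time. I would keep the side and dissection boundaries fixed and report the changes for that region.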